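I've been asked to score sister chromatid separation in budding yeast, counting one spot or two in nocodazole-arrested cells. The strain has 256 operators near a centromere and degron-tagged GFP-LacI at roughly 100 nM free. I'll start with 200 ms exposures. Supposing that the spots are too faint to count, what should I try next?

My instinct is to expose longer, but this label has to sit still while being marked for disposal. Any binder that is slow to leave can lose much of its residence time to degradation. So my operators would probably be mostly empty, though the tag could also be obstructing binding. I'd miss second spots and underestimate separation.

Exposure would be an expensive fix. Stable protein gives about 15 times the signal at this background, and when background shot noise dominates, making that up takes about 225 times longer. That means 45 seconds a frame.

The same free level can support very different occupancies, so I'll change the construct. I'll remove the degron, use a weak promoter to hold the haze down, and put GFP at the C-terminus. Then I'll image several expression levels and keep the lowest at which spot brightness has nearly levelled off.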